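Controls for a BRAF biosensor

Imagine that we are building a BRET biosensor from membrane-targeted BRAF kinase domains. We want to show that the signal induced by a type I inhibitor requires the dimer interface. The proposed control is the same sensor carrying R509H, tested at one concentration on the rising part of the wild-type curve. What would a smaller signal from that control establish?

The signal arises when drug binds and the kinases pair. In a simple model, S = A × L/(L + K), where L is free drug, K its dissociation constant and A the signal at saturation. At low doses, S ≈ AL/K, so weaker binding and reduced pairing look identical.

R509H weakens representative type I binding to purified domains about four- to sevenfold, so we cannot assume equal K. Measure both affinities by tracer displacement, correcting for each tracer Kd, then titrate both sensors fully. Accept the control when binding is preserved and induced dimers are absent throughout.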